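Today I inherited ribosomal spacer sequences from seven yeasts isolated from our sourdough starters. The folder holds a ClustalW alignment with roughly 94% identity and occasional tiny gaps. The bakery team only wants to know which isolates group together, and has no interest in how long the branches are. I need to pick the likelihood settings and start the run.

I will treat the gaps as missing data. With sequences this close, I am tempted to model indels in each column, but ClustalW can still push unrelated bases together, and the model would read those columns as real history. That can wipe out its advantage in finding the right groups while the alignment continues to look clean. I expect my choice to be only slightly better, and the evidence is thin. Simulating similar families and realigning them would test it. Had the team wanted relative branch lengths, I would lean toward modeling indels.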